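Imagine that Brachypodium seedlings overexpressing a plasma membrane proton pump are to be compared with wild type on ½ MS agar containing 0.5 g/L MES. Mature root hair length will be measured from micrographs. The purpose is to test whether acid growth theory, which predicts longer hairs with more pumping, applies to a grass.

Hair length reflects both the pump and the surrounding pH, which the pump can lower. Thus young Arabidopsis with truncated AHA2 acidifies weak buffer and grows shorter hairs than wild type, but longer ones on 10 mM MES. For grasses, this remains unproven.

It follows that buffering must be varied. Grow both genotypes with 0.5 g/L and 10 mM MES, matching age, potassium and starting pH (5.7). Calculate the genotype difference on each, and test the interaction across seedlings. If strong buffer reduces or reverses the difference, report it as buffer dependent.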